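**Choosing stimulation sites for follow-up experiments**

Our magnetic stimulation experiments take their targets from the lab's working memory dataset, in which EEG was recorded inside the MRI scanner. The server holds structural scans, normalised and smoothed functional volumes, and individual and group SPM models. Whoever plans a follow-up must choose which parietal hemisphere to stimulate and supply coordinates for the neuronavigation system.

Verify that both parietal regions were analysed before picking a peak. EEG equipment can darken cortex enough for SPM to treat it as lying outside the brain, so the best target may be absent from the map.

1. **Measure coverage.** Lay every individual mask and the group mask over the anatomy, and record the proportion of each candidate region included. This matters most, because a voxel must exceed 80% of the global mean in every volume of every participant. Neither looser statistics nor averages from existing contrasts can retrieve it.
2. **View each mean functional image.** Shadows matching the holes and cable route implicate the equipment. If brightness and coverage are intact, skip to step 7.
3. **Rescale if excluded cortex retains signal.** Average each participant's normalised, smoothed volumes to obtain M, then average across participants to obtain G. Compute C = G / M voxelwise, avoiding near-zero denominators, and multiply each of that participant's smoothed volumes by C. This brings local brightness to the group average.
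4. **Refit both model levels and inspect the new masks.** A shadow that everyone shares survives rescaling. If gaps persist, lower the intensity threshold, add an explicit brain mask and refit.
5. **Regress activation on regional attenuation, 1 − M / G.** A relationship warns that the artefact could still steer your choice. A null result in a small sample offers limited comfort.
6. **Record what you changed.** Support for rescaling is slight, and it has not been shown to beat changing the mask.
7. **Compare temporal signal-to-noise across hemispheres.** A noisier side can appear less responsive, and multiplication enlarges noise along with signal.
8. **Test homologous regions directly with matched coverage, then choose the target.** Label any region without usable signal as not assessable, so that nobody later takes it for inactive.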